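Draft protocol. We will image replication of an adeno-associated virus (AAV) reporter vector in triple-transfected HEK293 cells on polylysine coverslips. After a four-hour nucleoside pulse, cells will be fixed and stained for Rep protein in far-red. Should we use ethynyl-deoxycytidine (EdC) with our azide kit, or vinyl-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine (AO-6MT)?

Comments. Both options borrow the host's machinery for preparing nucleotides. When that machinery rejects an analog, every genome drawing on the same supply goes unmarked, so a host's record with other DNA matters.

HEK293 has a poor record: adenovirus replicates in it, as in HER911, without useful EdC labeling. If the cause is choosy kinases, which is probable but unproven, AAV should suffer too, and productive cells would be scored as inactive. That extension needs testing.

Favor VdU, which does label adenoviral DNA in these cells, provided that detection uses the intercalating AO-6MT in place of an ordinary tetrazine dye. Settle the choice with a pilot:

1. Pulse parallel coverslips with 50 µM VdU, 2.5 µM EdC or no analog.
2. Fix, permeabilize and immunostain. Detect VdU with fresh 50 µM AO-6MT for 4 hours at 37°C, and EdC with the kit. Stain no-analog controls each way.
3. Include EdC-labeled, adenovirus-infected A549 cells to verify the kit.
4. Adopt VdU if its signal overlaps Rep foci and clearly exceeds its control.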